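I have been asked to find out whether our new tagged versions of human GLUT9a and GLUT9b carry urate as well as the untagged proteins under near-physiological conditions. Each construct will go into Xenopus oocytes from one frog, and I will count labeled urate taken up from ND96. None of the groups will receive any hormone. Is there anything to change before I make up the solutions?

I remember that buffer choice matters when insulin is meant to act through the oocyte's own receptor. GLUT9a uptake then rises about threefold in K⁺-free medium and doesn't measurably move in ND96. But I am adding no hormone, so I have no stimulation to overlook. My question concerns resting transport, and leaving out K⁺ would distort that by shifting the two isoforms' baselines unequally in an unphysiological solution. I will make ordinary ND96, subtract the counts in water-injected oocytes, and compare each tagged protein with its untagged partner.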